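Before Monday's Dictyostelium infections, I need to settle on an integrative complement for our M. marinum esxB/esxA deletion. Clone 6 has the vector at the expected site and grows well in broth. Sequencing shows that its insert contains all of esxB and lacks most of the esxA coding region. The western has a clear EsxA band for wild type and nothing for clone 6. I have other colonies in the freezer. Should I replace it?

Replace clone 6 with two or three clones whose genotypes you have verified. An empty lane can mislead when the integrated genes are intact, because amounts of EsxA too small to detect may still restore intracellular growth. Your clone is missing most of esxA, so it cannot be making a hidden trace of the full protein. The ordinary reading of the blot is right, and you should expect mutant-like growth. Check integration, insert sequence, the native deletion and broth growth in your frozen candidates, then infect alongside wild type and the mutant.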